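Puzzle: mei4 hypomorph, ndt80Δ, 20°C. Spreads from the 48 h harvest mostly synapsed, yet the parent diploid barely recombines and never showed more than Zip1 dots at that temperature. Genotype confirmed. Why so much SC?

My best bet is that the arrest let the hypomorph catch up. Ndt80 normally ends prophase and shuts down DSB formation, so the parent exits with too few breaks. Without it, breaks probably keep accumulating, especially on unsynapsed chromosomes, and the SC is never dismantled.

1. I'll spread both strains side by side at 20°C at about 12, 24, 36 and 48 h, logging the temperature in case the allele is cold or heat sensitive. Gradual synapsis in the arrested strain, with recombination rising by return to growth or Southern blot, would support catch-up for this allele.
2. If recombination stays low, I'll check homologous pairing by FISH and use Red1 costaining to exclude polycomplexes. A spo11-Y135F ndt80Δ control would test break dependence.

Either way, I can't use this harvest to represent the parent's synapsis. For that, I'll score SC among Red1-positive nuclei of the NDT80 parent at peak prophase.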